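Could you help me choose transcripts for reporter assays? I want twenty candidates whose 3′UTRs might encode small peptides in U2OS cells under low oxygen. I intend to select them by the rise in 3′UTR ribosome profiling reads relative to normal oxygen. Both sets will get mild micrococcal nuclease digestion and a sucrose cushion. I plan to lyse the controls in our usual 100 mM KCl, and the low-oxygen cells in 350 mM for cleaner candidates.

Match the buffers before choosing anything, because salt alone could generate your shortlist. Under mild digestion, going from 100 to 350 mM increases the U2OS 3′UTR share to something like one read in five, while fuller digestion reduces it. Other groups' results are mixed, so check with duplicate preparations from one culture: both salts digested mildly, plus high salt digested heavily. Read counts by themselves do not show peptide production. Profile both oxygen conditions at 100 mM with the same detergent and thorough digestion, and send candidates that rise reproducibly to the reporter assays.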